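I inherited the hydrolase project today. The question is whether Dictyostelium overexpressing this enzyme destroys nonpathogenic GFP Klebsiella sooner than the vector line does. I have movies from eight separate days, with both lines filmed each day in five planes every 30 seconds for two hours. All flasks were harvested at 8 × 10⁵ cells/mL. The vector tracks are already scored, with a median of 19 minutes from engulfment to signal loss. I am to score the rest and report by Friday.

Could these movies show an acceleration if there is one? That becomes doubtful when control amoebae finish in 3–5 minutes, as sparse cultures can with Klebsiella. An improvement then has only a handful of frames in which to appear, and it pays to slow the baseline by growing both lines to a higher density.

Our vector line takes 19 minutes, though, which is 38 frames. A faster line has ample room to show itself. I have no reason to regrow anything, so I will analyze the movies as they are.

I will score the overexpressor by the same rules as the vector line, starting each clock at engulfment and checking all five planes before calling a bacterium dark. Any still glowing when its track ends gets censored. Then I will draw Kaplan–Meier curves for each day, integrate them over 0–75 minutes, and compute 100 × vector area / overexpressor area. Values above 100 mean faster destruction, and the eight days are my replicates. After the routine check that uptake is similar, I can write the report.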